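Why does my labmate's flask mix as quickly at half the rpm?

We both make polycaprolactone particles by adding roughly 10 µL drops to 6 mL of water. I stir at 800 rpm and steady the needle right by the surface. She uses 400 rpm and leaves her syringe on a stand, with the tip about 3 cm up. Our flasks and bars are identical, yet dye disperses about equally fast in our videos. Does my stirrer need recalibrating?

Your stirrer is probably fine. Her drops fall, which can shorten mixing by a factor of about five to eight, enough to offset the three to five you gain from doubled speed. They may plunge into the circulation while yours sit on top. That mechanism is unproven, and the factors may not transfer between vessels, so test yours.

Try 0, 1.5 and 3 cm above the liquid at each of 200, 400 and 800 rpm, with the needle clamped. You need the whole grid because the advantage can disappear at low speed.

Stand the flask in a backlit, flat-sided water bath. Put in acidified methyl red and thymol blue, deliver equivalent base in one drop, and record at 240 fps, at least four times per combination. Compute the standard deviation of normalised green intensity within a fixed crop. Your mixing time is when it has gone 95% of the way to its final value, averaged over the last ten frames.

Don't trust differences smaller than your scatter, and compare size, polydispersity and yield before agreeing on shared settings.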